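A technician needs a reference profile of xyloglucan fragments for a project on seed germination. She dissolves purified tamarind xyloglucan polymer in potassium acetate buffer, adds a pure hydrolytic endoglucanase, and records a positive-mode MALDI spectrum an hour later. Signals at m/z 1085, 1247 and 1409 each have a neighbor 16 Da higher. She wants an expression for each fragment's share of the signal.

A sugar of mass M appears at M + 22.989 with sodium and M + 38.963 with potassium, giving a spacing of 15.974 Da. An added oxygen gives nearly the same spacing, 15.995 Da, which matters for free sugars accumulated in germinating xylosidase-deficient seeds. These fragments, however, were just hydrolyzed from purified polymer amid abundant potassium. Each pair therefore represents one sugar divided between two metals. It follows that its signal is S = I(Na) + I(K), where I is peak area, and its share is S divided by the sum of all three S values.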